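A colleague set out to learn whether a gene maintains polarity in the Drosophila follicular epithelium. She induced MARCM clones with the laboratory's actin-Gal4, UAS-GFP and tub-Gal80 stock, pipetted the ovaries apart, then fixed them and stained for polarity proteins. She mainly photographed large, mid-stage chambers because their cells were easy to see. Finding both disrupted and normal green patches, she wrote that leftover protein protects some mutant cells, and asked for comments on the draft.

The conclusion is premature, because neither kind of patch has a secure genotype.

The main concern is her choice of chambers. At stage 6 and beyond, actin-Gal4 can produce GFP in non-mutant cells, probably by overpowering Gal80. Even a fully penetrant mutation would then give the mixture she describes. She should stage her images and rescore only those before stage 6. Support for this boundary is limited, so she should also count green cells by stage in matched flies lacking FLP. Omitting heat shock is less decisive, since spontaneous clones can occur.

The disrupted patches need checking too. Pipetting live tissue can remove aPKC, Dlg, Crumbs, Par-6 and nuclear GFP while sparing Armadillo and Bazooka, convincingly imitating a selective defect. She should repeat the preparation with gentle needle separation, using 1000 µl tips only after fixation, alongside ovaries incapable of forming clones.

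For older chambers, she needs a Gal4-independent marker supported by twin spots. Leftover protein becomes a reasonable explanation if normal-looking mutants persist under those conditions.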